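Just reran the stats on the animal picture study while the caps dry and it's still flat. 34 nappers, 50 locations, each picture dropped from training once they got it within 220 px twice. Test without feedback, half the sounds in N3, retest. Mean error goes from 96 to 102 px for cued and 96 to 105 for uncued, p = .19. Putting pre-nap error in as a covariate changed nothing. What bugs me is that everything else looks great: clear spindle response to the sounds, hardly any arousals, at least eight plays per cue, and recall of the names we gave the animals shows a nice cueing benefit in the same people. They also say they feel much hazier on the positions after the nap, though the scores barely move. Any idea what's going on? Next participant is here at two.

My best bet is that your score hides the forgetting. A 220 px criterion leaves people remembering their own slightly wrong locations, which the sounds presumably reactivate. A picture 96 px off can slip 40 px sideways and score 104, which would fit the haziness. Your covariate can't recover that, because distances discard direction. The spindles and name benefit suggest the cueing itself works.

Compute drift, the distance between each picture's pre-nap and post-nap placements, excluding likely baseline guesses (errors over two standard deviations above that person's mean). With conditions pooled, check that drift is smaller than post-nap error for most people. If so, compare cued and uncued drift within participants. It may be flat too, so report both scores regardless, labeling drift exploratory.

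Otherwise, stay with error and check for a floor. Shuffle responses among each person's pictures, and score a click at the screen center, to see whether either comes near 100 px. If shuffling within quadrants matches the real scores, they knew little beyond the region.

Also plot item errors, because a few swaps or guesses could drown a small benefit. If there's a long tail, explore gross misses and precision separately. You may also just lack power, since your 3 px benefit has a 95% interval of roughly -2 to 8 px.

Run the two o'clock participant unchanged, so the sample stays comparable. For the next version, pilot a criterion of about 75 to 100 px, with fewer pictures if training drags, and collect confidence ratings for each placement. If forgetting remains tiny, retest the next morning or add an interfering layout after the nap.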